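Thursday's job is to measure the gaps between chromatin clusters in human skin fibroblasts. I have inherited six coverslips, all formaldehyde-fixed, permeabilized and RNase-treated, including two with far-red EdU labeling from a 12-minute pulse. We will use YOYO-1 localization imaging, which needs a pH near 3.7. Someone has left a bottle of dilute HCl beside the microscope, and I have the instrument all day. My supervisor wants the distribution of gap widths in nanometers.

The way I reach that pH will affect my answer. Pouring on the HCl could cost these nuclei around 40% of their volume in ten minutes and pull neighboring foci tens of nanometers closer. Fixation does not prevent this, and my instinct that low salt causes swelling points the wrong way. The figure is only a rough guide from one cell line, but gaps are exactly what I am measuring.

I will start early, stain for 45–60 minutes in 12 nM YOYO-1, wash, and take baseline confocal stacks of the EdU nuclei. Then I will seal the coverslips in newly mixed PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Gluconic acid will build up over three to five hours, giving much less distortion and cleaner blinking. A spare mount will tell me the pH.

Once brightness is down to about a fifth, I can record flashes at 1–2 kW/cm² near 490 nm. Repeat stacks will show whether volumes and focus spacings held, at least at confocal resolution.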